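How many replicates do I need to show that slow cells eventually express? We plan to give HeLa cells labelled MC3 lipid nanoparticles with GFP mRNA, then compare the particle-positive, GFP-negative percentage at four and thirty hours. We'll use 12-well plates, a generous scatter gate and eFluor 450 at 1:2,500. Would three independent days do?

You're inferring that individuals changed from two snapshots of a treated population. If injured members get counted early and vanish later, the percentage falls without anyone catching up. Your dark cells could do exactly this, and replication would only make the false delay more convincing.

The particles can produce damaged, low-forward-scatter cells within hours, loaded almost normally but barely expressing. Roughly half slip past your dye, while propidium iodide (PI) and Annexin V mark essentially all.

Run a pilot first. At both times, stain unfixed cells with 5 µg/mL PI and titrated Annexin V in calcium-containing buffer for 15–30 minutes, and acquire without washing. Back-gate the dark, particle-positive cells onto scatter, and record absolute counts to track losses. Then choose your replicate number from the day-to-day variation among stain-negative cells in the main population.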